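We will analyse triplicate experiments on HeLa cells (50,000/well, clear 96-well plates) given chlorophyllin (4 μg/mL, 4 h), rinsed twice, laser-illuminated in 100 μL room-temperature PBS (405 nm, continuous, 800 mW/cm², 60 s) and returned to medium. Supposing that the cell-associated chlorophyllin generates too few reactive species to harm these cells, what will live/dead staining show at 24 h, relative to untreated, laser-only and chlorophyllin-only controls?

With photochemical damage from chlorophyllin set aside, I first wonder whether heat could kill these cells. The dose is 48 J/cm², or about 15 J over a 0.32 cm² well, enough to warm 100 μL by roughly 35 °C if it were all absorbed and retained. But PBS and clear polystyrene absorb very little at 405 nm, and the rinses remove the coloured medium and free dye. A 100 μL loading volume offers only 0.4 μg of chlorophyllin, of which the cells keep a fraction. Even if a few percent of the light were absorbed, I estimate only about a degree of warming, starting from room temperature. Heat also leaves a cell far too quickly for this continuous beam to create hot spots.

Next I consider the violet light itself, which excites endogenous flavins and porphyrins. This dose could cause some oxidative stress, but illuminating in PBS removes the medium's riboflavin, an important source of phototoxic products. I would expect little death a day later, and any that occurred would appear equally in the laser-only wells.

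Then there is the handling. At 50,000 per well the cells are around confluence, and rinsing in PBS, particularly without calcium and magnesium, can loosen them. HeLa cells generally tolerate a few minutes of this at room temperature, however, and any losses from rinsing or crowding should be shared by identically handled controls.

I therefore expect the illuminated, chlorophyllin-treated wells to show a predominantly live monolayer with a few scattered dead cells at 24 h, essentially like the untreated, laser-only and chlorophyllin-only controls. There is too little absorption for heating to produce extra killing.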